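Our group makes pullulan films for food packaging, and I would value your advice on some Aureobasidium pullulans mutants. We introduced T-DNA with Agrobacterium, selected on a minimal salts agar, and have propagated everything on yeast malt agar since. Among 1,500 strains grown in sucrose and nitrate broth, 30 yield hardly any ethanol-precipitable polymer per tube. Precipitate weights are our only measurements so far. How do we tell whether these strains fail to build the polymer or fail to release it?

Some may simply fail to grow in that broth. Minimal selection can yield transformants with nutritional requirements, possibly sustained by nearby bacteria and untransformed fungus. Evidence for that feeding is thin, so test the strains themselves. Yeast malt agar would conceal a requirement, while ranking by polymer per tube would draw almost every affected strain into your 30.

Recover each from a single cell on rich agar and make sure that bacteria are absent. Wash the cells and place equal numbers on yeast malt agar, selection agar without antibiotics, and production medium. Keep strains separate, include the parent, and assess growth after roughly seven days.

Strains that struggle everywhere probably have general defects. For those that flourish only on yeast malt, try ammonium instead of nitrate, and test pooled amino acids, vitamins and nucleobases before narrowing to one compound. Then weigh both cells and polymer from supplemented and plain broth. Joint recovery indicates a nutritional defect, which you should count separately. Begin your synthesis and release assays with strains that make normal biomass but little pullulan.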